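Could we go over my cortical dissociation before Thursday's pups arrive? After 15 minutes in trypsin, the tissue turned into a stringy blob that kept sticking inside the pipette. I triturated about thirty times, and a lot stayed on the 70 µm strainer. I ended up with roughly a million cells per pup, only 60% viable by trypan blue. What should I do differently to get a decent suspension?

That stringy blob was almost certainly DNA from damaged cells, so the main fix is DNase I. The DNA traps cells on the strainer, and thirty passes fighting it probably cost you viability.

For Thursday, I would do this:

- Dissect quickly in ice-cold HBSS, remove the meninges, and cut the cortex into 1 mm pieces.
- Digest in 0.125% trypsin for 10 to 15 minutes at 37°C, swirling occasionally.
- Remove the trypsin and add medium with 10% serum and 100 µg/mL DNase I for three to five minutes. DNase needs magnesium and calcium, so avoid EDTA here, and don't vortex the stock.
- Triturate eight to ten times with a fire-polished pipette prewetted with serum medium, avoiding bubbles. Let the pieces settle, collect the supernatant, and repeat on the remainder in fresh DNase medium.
- Pass through a prewetted strainer, rinse it, and spin at 200 to 300 g for five minutes.

If strings persist, add more DNase and wait a few minutes before pipetting again. Expect several million cells per newborn rat pup, fewer for mice, at around 85% viability or better. If the suspension is smooth but viability stays low, switch to papain at 20 U/mL with DNase for 20 to 30 minutes, which is gentler, especially for neurons.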